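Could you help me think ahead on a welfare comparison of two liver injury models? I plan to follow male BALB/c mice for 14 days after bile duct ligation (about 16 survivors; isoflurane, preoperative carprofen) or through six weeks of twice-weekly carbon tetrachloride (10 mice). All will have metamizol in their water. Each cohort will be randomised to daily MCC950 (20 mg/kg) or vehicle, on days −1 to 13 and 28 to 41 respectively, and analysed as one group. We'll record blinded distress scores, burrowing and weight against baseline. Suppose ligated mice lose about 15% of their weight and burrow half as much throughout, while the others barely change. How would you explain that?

Let's start with what each mouse goes through. After ligation, we have a laparotomy followed by unrelieved cholestasis, with bile acid retention, liver necrosis, inflammation, reduced appetite and poor fat absorption. With carbon tetrachloride, we have short bouts of centrilobular injury and regeneration between doses, so fibrosis can accumulate while the animal eats and behaves fairly normally.

Now, could MCC950 be hiding distress? Inhibiting NLRP3 could ease inflammatory pain, and we are pooling treated and control mice. But only about half of each cohort gets it, and the carbon tetrachloride mice get none for their first four weeks. To create our contrast, it would have to conceal substantial illness in that cohort, including in vehicle mice and before dosing began, which it cannot do. Any relief in ligated mice would narrow the gap. We can plot the arms separately, but I would expect a modest shift at most.

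Next we might wonder about the metamizol, since sick mice may drink less and so get less analgesia. That could worsen the first postoperative days, when carprofen offers some cover. Yet wound pain should fade within days, and we have a deficit lasting two weeks in a model with an obvious continuing cause. Underdosing may contribute, but is unlikely to explain most of it.

Finally, we are looking at ligation survivors. Losing the sickest animals makes that model look milder, so the bias again works against the difference we see. We should report deaths and humane endpoints alongside the scores.

So we would explain the result as a real difference in burden: under these protocols, ligation is substantially harder on the mice. Surgery accounts for part of the early drop, and persistent cholestatic illness most likely sustains the 15% weight loss and halved burrowing. The carbon tetrachloride mice largely compensate between doses, although brief discomfort after each could escape our measurements.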